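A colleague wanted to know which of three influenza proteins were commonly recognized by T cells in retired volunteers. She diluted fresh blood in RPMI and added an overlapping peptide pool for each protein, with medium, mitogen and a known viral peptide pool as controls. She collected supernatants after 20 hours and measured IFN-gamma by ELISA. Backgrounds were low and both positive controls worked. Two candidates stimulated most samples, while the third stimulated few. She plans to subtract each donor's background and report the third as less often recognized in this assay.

Her plan is sound. Peptides in whole blood deserve a second look when the culture runs for about a week. The signal then depends on cells being stimulated while they multiply, and blood proteases probably clear short peptides before that process is complete. A good antigen can appear unrecognized, which is why recombinant protein is preferred for long cultures. That concern rests on limited evidence and varies among laboratories, so anyone planning such a culture should first compare both formats at both durations.

She harvested at 20 hours, however. Her signal comes from cells that respond promptly, with no need for days of sustained stimulation, and peptides work well over that interval. All three candidates were also in the same format, and her known pool shows that this format worked. There is no reason to order proteins or repeat the experiment.

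She should subtract each donor's medium value, apply her usual positivity threshold and compare responder frequencies. The report should state the incubation time, since overnight assays mainly reflect circulating effector cells.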